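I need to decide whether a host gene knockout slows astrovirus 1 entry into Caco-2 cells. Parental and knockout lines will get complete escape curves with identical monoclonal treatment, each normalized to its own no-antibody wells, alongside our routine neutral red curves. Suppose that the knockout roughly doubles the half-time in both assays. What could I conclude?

Unequal susceptibility to infection needn't trouble me, since each line is its own reference.

I am timing a process by cutting it short, and the tool used can inflate the times. Antibody may do so here: half-escape normally takes about an hour, although genome release, which follows uptake, takes about 43 minutes. Calling that hour the internalization time would overstate it.

But my question needs no absolute time. I am asking which line is slower under one stopping procedure, and complete curves leave no borrowed interval to get wrong. Both escape times may be inflated, yet that cannot explain the same doubling in an assay without antibody. I can proceed as planned and, given that result, report that the knockout slows entry about twofold.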